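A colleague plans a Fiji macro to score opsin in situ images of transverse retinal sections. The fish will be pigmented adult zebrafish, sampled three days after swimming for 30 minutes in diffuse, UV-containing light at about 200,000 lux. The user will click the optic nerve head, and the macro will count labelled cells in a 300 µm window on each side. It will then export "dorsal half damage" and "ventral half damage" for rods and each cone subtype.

**Review:** The starting click needs to change. The nerve lies in the ventral half, so its flanking windows don't represent the halves named in the output. Under these conditions, they show rod loss only dorsally, whereas the rod lesion reaches roughly three times farther ventrally than dorsally from the middle of the arc. It is a central band that spares the far ventral retina, and it probably changes sides because most of it lies between the nerve and the midpoint. Rescaling lengths cannot move that stretch back across the divider.

The macro should work as follows.

1. Have the user draw a segmented line along the entire retina, from the dorsal margin to the ventral margin.
2. Measure its length, L, and place the divider at L/2 along the line.
3. Record lesion borders separately for each photoreceptor subtype, because their patterns differ.
4. For rods, define the lesion by a reduction of at least 50% in rhodopsin in situ signal. Their loss is partial and graded, so the threshold must stay fixed.
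5. Measure the lesion length on each side of the divider, following the curve.
6. Export 100 × length / (L/2) for each side. Name the columns "lesion extent," since they do not give the fraction of cells lost.

To see whether the divider matters in our images, use sections containing the nerve. Store one set of rod borders, split the lesion first at the nerve and then at L/2, and compare which side is worse. UV cones would be a poor test, because their broad lesion reads as mainly dorsal either way.

The window counts can remain as an option for matching older data, labelled "dorsal to nerve" and "ventral to nerve." Build the default output around L/2.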